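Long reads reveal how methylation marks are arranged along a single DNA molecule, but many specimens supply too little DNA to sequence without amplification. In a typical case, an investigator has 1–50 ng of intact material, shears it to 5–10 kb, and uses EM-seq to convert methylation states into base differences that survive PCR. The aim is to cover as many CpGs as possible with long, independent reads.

The usual approach borrows the short-read denaturation step, 20% formamide at 85 °C, which gives a reduced yield of long library. Heat damage is the likely reason. The longer a strand is, the greater its chance of breaking, and one break between the adapters prevents amplification. Further PCR merely duplicates the survivors.

Formamide can do more of the work of separating strands. Each percentage point lowers the melting temperature by approximately 0.6 °C, so a concentration near 67% more than offsets a reduction to 80 °C. The procedure has six steps.

1. Complete TET2/BGT protection and bead cleanup, eluting in just 6.6 µL. If the volume is greater, concentrate the whole eluate.
2. Mix in 13.4 µL formamide to reach 20 µL.
3. Heat at 80 °C for 10 minutes, and chill without delay.
4. Assemble the 100 µL deamination reaction around this mixture and incubate as usual. APOBEC functions in the final 13.4% formamide, making prior removal unnecessary.
5. Purify the converted DNA and amplify it with a long-range polymerase that reads through uracil, such as KOD One.
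6. Deplete short products, for instance with 0.82–0.9 volumes of ProNex beads.

A read N50 of roughly 5 kb is a reasonable expectation. Assess complexity from duplication and CpG coverage at equal sequencing depth, as raw output is a poor guide. Verify conversion with an unmethylated spike-in, since incomplete deamination exaggerates methylation, and consult short-read data where they exist.

The evidence base is small, and the separate contributions of temperature and formamide are unknown. With another enzyme formulation or a smaller deamination volume, first compare both conditions on a divided sample using the same cycle number. No advantage is established for short-read libraries, and already degraded material, such as formalin-fixed DNA, will still give short products.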